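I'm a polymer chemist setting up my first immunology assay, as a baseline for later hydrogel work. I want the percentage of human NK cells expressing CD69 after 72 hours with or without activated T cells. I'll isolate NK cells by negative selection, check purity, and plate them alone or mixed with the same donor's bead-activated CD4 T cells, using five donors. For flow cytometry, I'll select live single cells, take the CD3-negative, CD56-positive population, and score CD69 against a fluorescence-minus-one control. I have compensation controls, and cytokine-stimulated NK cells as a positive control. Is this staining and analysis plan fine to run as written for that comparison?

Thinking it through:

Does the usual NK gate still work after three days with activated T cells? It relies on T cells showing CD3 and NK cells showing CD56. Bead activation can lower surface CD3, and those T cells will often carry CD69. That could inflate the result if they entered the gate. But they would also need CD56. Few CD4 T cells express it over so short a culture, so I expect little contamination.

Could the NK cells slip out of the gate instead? They would if they gained CD3. NK cells can take membrane proteins from cells they touch, and these will spend 72 hours touching activated T cells. How often that happens has to be measured, and the evidence so far is limited: a sizeable minority can stain CD3-positive. The gate would discard them only from mixed wells. Since contact also activates NK cells, CD69 induction would probably be understated.

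Would the controls notice? No. The staining is real, so compensation and the fluorescence-minus-one tube would look fine. The cytokine control never meets a T cell. An NK cell carrying borrowed CD3 also passes the singlet gate.

So I would change the plan. After your purity check, label the NK cells before mixing. The usual recipe is 5 µM CFSE for 10 to 15 minutes at room temperature, then quench and wash. Use that batch in both conditions, and keep antibodies out of the FITC channel. Score CD69 among all live, single, CFSE-positive, CD56-positive cells, including those that stain for CD3.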